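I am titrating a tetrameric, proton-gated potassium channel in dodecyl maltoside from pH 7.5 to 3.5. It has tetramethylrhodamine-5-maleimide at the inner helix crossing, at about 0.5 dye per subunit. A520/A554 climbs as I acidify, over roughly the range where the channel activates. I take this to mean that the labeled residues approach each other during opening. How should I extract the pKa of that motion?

Those residues may be separating. A closed gate can keep nearly linkerless dyes from stacking, and loosening lets them align. This mechanism is unproven, so treat the ratio as a state marker calibrated on known closed and open channels.

Measure anisotropy across the pH range for your sample and one with 0.05 dye per subunit. Homo-FRET between neighbors lowers anisotropy, so a rise confined to heavy labeling indicates separation, provided mean lifetimes stay constant across samples and pH. Fit that curve with a sigmoid and compare its pKa with activation.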